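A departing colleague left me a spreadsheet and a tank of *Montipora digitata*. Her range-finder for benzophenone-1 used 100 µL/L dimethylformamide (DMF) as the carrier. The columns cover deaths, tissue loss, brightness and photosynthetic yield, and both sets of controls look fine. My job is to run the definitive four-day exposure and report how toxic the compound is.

The column I want is missing: did the fragments eject their digestive filaments? DMF can cause that in this coral at less than her dose, whereas the things she recorded can stay flat at around fifteen times more. Her solvent controls may have been stressed, and I cannot tell whether that changed the compound's toxicity.

Her results can guide my spacing, but my doses will come from saturated seawater. I need a glass flask, more powder than will dissolve, and a minimum of 48 h stirring at exposure temperature. Once it has stood for an hour or longer, I'll pipette off the middle 80% without disturbing the solids and dilute from there. I'll change solutions on day two and have both fresh and spent water analysed, since nominal figures could understate toxicity.

The DMF warning comes from a single clone, and ours may differ. To find out, I can house six fragments separately at her solvent level and six in seawater, then score ejection and deep polyp retraction under a stereomicroscope. If either is commoner with DMF, I'll flag her run as potentially confounded.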